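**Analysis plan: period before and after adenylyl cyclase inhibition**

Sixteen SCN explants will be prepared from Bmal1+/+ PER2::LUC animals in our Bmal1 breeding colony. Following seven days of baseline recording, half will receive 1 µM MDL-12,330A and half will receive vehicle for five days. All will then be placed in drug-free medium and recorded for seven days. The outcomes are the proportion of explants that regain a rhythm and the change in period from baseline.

The donors are Bmal1+/+, so these explants have intact cellular clocks. Genotype matters with this inhibitor because Bmal1−/− explants usually remain arrhythmic after one washout and need a second, with further recording, before recovery can be judged. Wild-type explants recover immediately. We will therefore use the single washout and seven-day window as planned.

Each insert will be transferred to a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, sealed, and recorded at 36 °C. Vehicle explants will be transferred at the same time.

We will subtract baseline drift and identify peaks in each trace. An explant will be classed as recovered if it shows repeated peaks at intervals comparable to its pretreatment values, which should lie near 24 hours. An isolated peak following the transfer will not qualify. We will report the recovered proportion in each group. For rhythmic explants, we will subtract the mean baseline interval from the mean post-washout interval and compare this difference between the drug and vehicle groups.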